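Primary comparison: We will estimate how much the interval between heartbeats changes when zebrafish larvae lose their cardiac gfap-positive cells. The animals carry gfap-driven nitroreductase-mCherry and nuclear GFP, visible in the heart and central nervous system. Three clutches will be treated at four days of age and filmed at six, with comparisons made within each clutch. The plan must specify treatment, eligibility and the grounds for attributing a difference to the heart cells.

We will inject metronidazole (10 mM, light-protected) into the caudal vein and analyze only larvae with lower cardiac and unaltered retinal mCherry against DMSO-injected siblings. Bathing would confound cardiac with central ablation. Injection depletes the heart cells without evident retinal loss, although that sparing is supported only by scant fluorescence data from potentially preselected animals.

Separate larvae will undergo laser ablation of the same cells on day 5, with gfap-negative cardiac targets as controls. We expect shorter intervals on day 6 and will require that shortening in both cohorts to attribute it to the cardiac cells.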